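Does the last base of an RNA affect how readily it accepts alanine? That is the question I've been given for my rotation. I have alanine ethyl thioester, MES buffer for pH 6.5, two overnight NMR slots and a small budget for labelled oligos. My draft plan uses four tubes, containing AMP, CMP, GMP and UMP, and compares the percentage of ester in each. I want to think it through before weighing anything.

All four tubes share a flaw: a 5′-phosphate monoester suppresses the very diol reaction I want to compare. RNA's terminus, attached through a diester, reacts well. If, as seems likely, the monoester's extra charge acts by raising the diol's pKa, that would explain why the less charged diesters escape. Plain nucleosides react comparably to diesters and form hardly any 5′-ester, so they are what I should weigh out.

I'll use adenosine, cytidine and uridine at 20 mM and guanosine at 2 mM. Each gets 200 mM thioester in 1 M MES, with pH 6.5 confirmed after mixing, and 18–24 hours at room temperature. Adenosine and cytidine should land around 20–25%.

Not every laboratory sees the same pattern, so I'll keep one 20 mM AMP tube and run a short adenosine-ended duplex alongside, with a 3′-phosphate control to establish the site. A wide gap between adenosine and that duplex, or a sizeable 5′-ester signal, would send the whole comparison onto duplexes.

The first slot goes to the four nucleosides plus AMP, and I'll confirm any base preference on paired RNA.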